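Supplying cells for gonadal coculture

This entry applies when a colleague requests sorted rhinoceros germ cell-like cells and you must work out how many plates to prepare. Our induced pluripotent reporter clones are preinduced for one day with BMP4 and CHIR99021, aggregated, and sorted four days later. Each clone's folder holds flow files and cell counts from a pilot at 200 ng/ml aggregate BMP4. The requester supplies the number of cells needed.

1. Establish the clone's dose before budgeting plates. Following BMP4 and WNT stimulation, additional BMP4 can depress induction, so scaling up the pilot may waste most of your culture.

2. Retain BMP4 in preinduction, because germ cell specification requires BMP signaling.

3. Prepare equal numbers of aggregates at 0, 20, 60 and 200 ng/ml. Count zero as a real recipe, since it may supply the most cells.

4. Define negative events with undifferentiated cells and a line lacking the reporter. Aggregates without BMP4 must never serve this purpose, because they may be rich in the requested cells.

5. Multiply the day 4 positive fraction by live cells per aggregate to obtain yield. Select on both fraction and yield, as small aggregates can make a percentage misleading.

6. Check sorted cells for SOX17, TFAP2C, POU5F1, NANOS3 and reduced SOX2, because fluorescence alone does not establish identity.

7. Repeat independently for every clone. The evidence favoring omission is narrow, and lines differ.

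8. Calculate wells as cells requested ÷ (yield × fraction recovered after sorting), with one aggregate per well, and round up to whole plates.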